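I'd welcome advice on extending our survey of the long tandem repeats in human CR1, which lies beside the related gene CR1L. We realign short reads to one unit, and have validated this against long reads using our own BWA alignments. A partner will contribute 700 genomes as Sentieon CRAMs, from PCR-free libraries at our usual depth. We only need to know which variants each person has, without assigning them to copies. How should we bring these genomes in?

Most people would object that short reads can't place a variant in a particular copy, but you don't need them to. I would look at the handover, where a different procedure will have settled which ambiguous observations belong to your target. Any analysis confined to that selection inherits both its omissions and its intrusions, however thoroughly it reworks them.

In the LPA KIV-2 repeat, the initial genome alignment splits reads between the repeat and near-identical neighbours, and a provider's alignment can substantially reduce accuracy, even with a reimplementation of the same aligner. For you, the competing sequence would be CR1L. Its reads could masquerade as CR1 variants, and true CR1 reads could disappear into it, making your partner's cohort look genetically distinct. For CR1 this is a suspicion, and the size of the KIV-2 effect won't tell you the size of yours.

Don't count on realignment to one unit to remove the files' history, or on your validation to cover them. Ask for raw reads, or group each complete CRAM by read name and convert it to paired FASTQ. Map everything to the whole genome with your validated aligner, version, options and reference, and extract afterwards. Running a subset by both routes will show whether it matters here. Use the delivered alignments for the rest only if those calls match.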